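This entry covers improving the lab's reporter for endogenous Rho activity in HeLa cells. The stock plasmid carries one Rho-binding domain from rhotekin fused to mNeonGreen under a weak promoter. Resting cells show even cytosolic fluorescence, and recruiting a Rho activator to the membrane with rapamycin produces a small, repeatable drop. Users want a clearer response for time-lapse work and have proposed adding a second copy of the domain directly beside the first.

1. Build the direct repeat as proposed. Two domains can hold the reporter more firmly on membrane that carries active Rho. Repetition causes trouble with the Cdc42-binding CRIB of WASp, where adjacent copies occupy the membrane before stimulation and a sandwich or dimeric tag is preferable. This plasmid uses rhotekin, for which repetition works, so the ordinary design is appropriate.

2. Keep the weak promoter and choose dim cells. The supply of endogenous Rho is limited, and surplus reporter stays in the cytosol, where it conceals the fraction that moves.

3. Take routine baseline images of the new reporter, the stock reporter and free mNeonGreen. Any changed construct gets this check. An even cytosol without a strong rim means you can proceed.

4. Add rapamycin and record for about five minutes. Use the same activator and acquisition settings for both reporters, so that a difference can be attributed to the extra domain.

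5. Subtract background and calculate percent cytosolic depletion as 100 × (1 − after/before). Compare cells of similar starting brightness, because expression affects the fraction that can relocate.

6. Verify that the membrane-to-cytosol ratio increases, and inspect a coexpressed membrane marker. Rho activation can make cells contract, which can alter intensity without any recruitment of the reporter.

7. Recruit Rac and Cdc42 activators in separate dishes to check selectivity. Follow with binding tests against constitutively active GTPases anchored in the nucleus, or on mitochondria if the reporter is excluded from the nucleus. These tests can reveal binding that endogenous activation misses.

8. Adopt the repeat once it shows a larger, selective response. Check its baseline and response again after any change of linker, tag or cell type, since performance may not carry over.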